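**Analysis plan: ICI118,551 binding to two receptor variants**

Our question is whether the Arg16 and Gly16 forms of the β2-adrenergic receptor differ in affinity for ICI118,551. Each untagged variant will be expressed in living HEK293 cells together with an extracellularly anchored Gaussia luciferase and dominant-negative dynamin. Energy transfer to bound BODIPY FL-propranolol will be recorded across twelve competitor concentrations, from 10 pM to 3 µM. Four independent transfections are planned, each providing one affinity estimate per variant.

The most consequential choice is to let binding proceed on ice. Our readout grows with the amount of receptor at the surface, and inhibiting dynamin does not prevent more from appearing there. Over two hours at room temperature, low concentrations of this inverse agonist drive the signal above the tracer-only level before displacement wins. IC50 values fitted through that hump would be a poor basis for comparing variants. Recruitment of receptors to the surface is only a proposed mechanism, but cold incubation returns the curve to its normal shape.

1. We will transfect receptor, luciferase and dynamin mutant plasmids at about 20:1:5. Good receptor expression matters because the entire tracer signal is only around 0.01–0.03 BRET units.
2. Cells in HEPES-buffered saline will receive 300 nM tracer and the competitor dilutions. Each variant will have its own tracer-only, tracer-free and saturating-competitor wells.
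3. **Plates will remain on ice for the full two hours.**
4. Without washing, we will add 5 µM native coelenterazine and read each plate promptly, so that it warms little in the 27 °C reader.
5. With R defined as 530 nm emission divided by 480 nm emission, we will calculate percent signal as 100 × (R − R of tracer-free wells)/(R of tracer-only wells − R of tracer-free wells).
6. Before fitting, we will look for reproducible values above 100% at low doses. These will stay in the data, and we will not constrain the top to hide them. If they occur despite chilling, we will test for optical interference using cells with no transfected receptor.
7. Steadily declining curves will be fitted to a one-site model. An IC50 of roughly 10 nM is a reasonable expectation.
8. We will measure each variant's tracer Kd on ice and calculate Ki = IC50/(1 + 300 nM/Kd).
9. Binding is slower in the cold, so an extra plate will incubate longer. If its IC50 differs, we will extend the incubation until the value is stable.
10. We will report the difference in log Ki with its confidence interval across transfections, specifying the temperature because it can affect affinity.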